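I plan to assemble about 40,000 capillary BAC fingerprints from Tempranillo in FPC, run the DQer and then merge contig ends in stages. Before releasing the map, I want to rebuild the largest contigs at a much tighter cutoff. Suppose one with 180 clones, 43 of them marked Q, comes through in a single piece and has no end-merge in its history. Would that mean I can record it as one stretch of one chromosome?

It would not. Tempranillo is heterozygous, and in such grapevine maps, contigs joining different chromosomes can form during the initial build and first DQing steps. A history free of merges therefore clears nothing. The DQer only retries at stricter cutoffs, which clones with strong band sharing still meet, and most of these chimeras hold together even at 1e-60. They also mostly keep about 20% or more Q clones. Mine would have 43/180, or 24%, so it could be one.

I need evidence from outside the fingerprints, and I will get it this way.

1. I will obtain BAC end sequences along the contig, mask repeats and align them to the reference, requiring 90% identity over 80% of the length and fewer than 5 hits.
2. I will count a clone only if its two ends land under 300 kbp apart in consistent orientation.
3. I will call the contig chimeric if at least two clones anchor to one chromosome and at least two others to another. A lone stray does not count, and this rule cannot reveal false joins within a chromosome.
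4. I will look up any false join in the saved pre-merge build to see which stage needs auditing.
5. I will rebuild a confirmed chimera at 1e-60. If it holds, I will divide it by hand according to its anchors and check that each piece maps to one region.

Should the other Q-rich contigs be next? Labs get different results on this, so I will compare chimera rates in my contigs with at least 20% Q clones against low-Q ones of similar size and anchor count. A clear excess, resting on more than a handful of chimeras, would make ranking by Q fraction worth trying. Otherwise I will screen broadly.

If this contig's anchors follow one continuous region from end to end, I will keep it. If they confirm two chromosomes, I will split it.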